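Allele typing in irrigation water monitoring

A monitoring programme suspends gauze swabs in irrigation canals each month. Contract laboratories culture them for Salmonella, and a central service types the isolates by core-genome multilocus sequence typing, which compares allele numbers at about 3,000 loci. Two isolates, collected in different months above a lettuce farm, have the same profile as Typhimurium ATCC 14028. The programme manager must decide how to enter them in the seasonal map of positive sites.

Keep both detections on the map provisionally, and judge their origin from handling records, gene content and fresh sampling. Label them as belonging to a lineage found both in laboratory stocks and outside laboratories, with the source unresolved.

Deleting them as control carryover could conceal a real hazard to the crop. Descendants of ATCC 14028 occur in rivers, produce, livestock and patients, often with core genomes identical to those of stocks. Allele profiles summarise that same core genome, so neither a tighter threshold nor a switch to SNP counting will reveal the origin.

1. Keep contamination or mix-up, direct laboratory release and environmental circulation open as explanations.
2. Obtain from every handling laboratory the controls it actually uses and the dates of use. Give this the most attention. Contamination is unlikely where the strain is absent, and more plausible where swabs and controls were manually processed together.
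3. Retrieve the whole assemblies, since core profiles omit accessory DNA. Exclude contaminating sequences and sequencing controls, then compare them with the reference and related isolates. Engineered markers indicate laboratory origin, while new natural plasmids or prophages favour time outside. Expect most isolates to have neither, which leaves the question open.
4. Check the sources, dates and places of matching isolates with their submitters. Independent recovery by laboratories that do not use the strain supports circulation.
5. Investigate upstream livestock and discharges, and ask about the samplers' contact with laboratories or biological waste.
6. Send new swabs to an independent laboratory that does not hold the strain, or reculture retained original material. Retyping the isolates cannot exclude earlier contamination.

Withdraw a detection only when independent evidence indicates contamination, and never link the canal to an illness by profile alone. Evidence of circulation is thin for other control strains, so carry out step 4 before treating them in the same way.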